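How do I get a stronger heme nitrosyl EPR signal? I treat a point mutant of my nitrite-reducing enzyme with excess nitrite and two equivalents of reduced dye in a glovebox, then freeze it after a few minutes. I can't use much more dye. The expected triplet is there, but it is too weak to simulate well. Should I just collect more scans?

More scans won't fill empty sites. Your nitrosyl probably loses NO, and remaking it consumes the dye. Push that equilibrium back with an NO donor. Reduce for half an hour at pH 7, add about 30 equivalents of diethylamine NONOate (20 mM in anaerobic NaOH, pH 11 or above), and leave it capped another hour before freezing. Don't skip the wait, because mutants can need that long. Expect the donor to give roughly two to three times the occupancy. The recipe isn't optimized, so verify it by counting spins with and without donor.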